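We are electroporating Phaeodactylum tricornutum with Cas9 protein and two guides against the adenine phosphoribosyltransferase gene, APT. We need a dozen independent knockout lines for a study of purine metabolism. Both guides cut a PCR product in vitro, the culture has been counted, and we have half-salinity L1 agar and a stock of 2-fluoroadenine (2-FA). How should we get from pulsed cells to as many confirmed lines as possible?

A knockout colony arises when a cell survives the pulse, loses both APT alleles and then manages to grow on the selection plate. Thus:

Expected knockout colonies = cells plated × fraction viable × fraction of those fully edited × probability of establishing a colony.

Delivery largely sets the two fractions, so the plating procedure must raise the last term while still killing unedited cells.

APT turns 2-FA into a toxic product, and freshly edited cells still contain the enzyme. They therefore need time before meeting the drug.

Similar reasoning suggests that 2-FA alone should suffice, since knockouts make their own purines and cannot salvage adenine through APT. Adenine also harms wild-type cells and might compete with the drug. Here deduction fails. In practice, adding adenine substantially raises knockout recovery, and selection remains effective. The mechanism is unknown.

These facts give the procedure:

1. Rest the cells without selection, starting with two days.
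2. Pour half-salinity L1 agar containing **10 µM 2-FA (1.53 mg/L) and 5 µg/ml adenine (37 µM, as free base)**.
3. Plate the entire transformation at several densities. On the first run, put half on 2-FA plates lacking adenine.
4. Spread a guide-free control on both media, where nothing should grow. Check viability on plain agar, because adenine inhibits unedited cells.
5. Wait at least two weeks, restreak, and genotype both alleles.
6. For each medium, calculate yield = colonies × fraction confirmed as edited ÷ cells plated.

Both halves share the same delivery, so the ratio of their yields estimates how much adenine improves establishment. That ratio is worth measuring because direct evidence is limited, and neither the dose nor the resting time is a proven optimum. The benefit should not be assumed for other species or markers.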